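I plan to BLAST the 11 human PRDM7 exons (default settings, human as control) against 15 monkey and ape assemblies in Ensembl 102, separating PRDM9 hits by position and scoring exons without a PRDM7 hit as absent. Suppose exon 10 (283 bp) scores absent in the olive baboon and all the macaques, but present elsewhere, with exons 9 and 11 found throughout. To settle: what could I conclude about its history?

Let's ask what a missing hit means physically. BLAST found no similar sequence at that position in the assembly, so the exon could be deleted, unassembled or unrecognisable.

An assembly gap could easily explain one species. Here, though, we would need gaps over the same small exon in several separately assembled genomes, sparing both neighbours and falling only in related animals. A shared difficult repeat could do that, but inheritance is much likelier. We can check by looking for runs of Ns between exons 9 and 11.

Could divergence or PRDM9 hide it? Human and Old World monkey sequences are typically over 90% identical, so 283 bp should be easy to find, as the other monkeys demonstrate. The flanking exons also anchor the locus, making confusion with PRDM9 unlikely. If the exon were truly gone, we would see continuous sequence across the interval, with matching deletion boundaries in species that inherited the same loss.

So we can conclude that exon 10 was ancestrally present and was most likely lost from PRDM7 within the Old World monkeys. The simplest history is one deletion in the common ancestor of baboons and macaques, after it split from the lineage leading to vervets, assuming a vervet is among our positives. If those positives include gelada, drill or mangabey, which are closer to baboons than macaques are, we would instead need separate losses or uneven sorting of an ancestral polymorphism. Aligning the breakpoints would test for a single origin. The loss alone does not establish that the gene is nonfunctional.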